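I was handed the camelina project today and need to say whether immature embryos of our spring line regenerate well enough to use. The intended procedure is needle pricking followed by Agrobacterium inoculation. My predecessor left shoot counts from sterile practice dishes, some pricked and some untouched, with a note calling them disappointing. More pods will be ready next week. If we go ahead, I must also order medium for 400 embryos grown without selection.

The natural first move is to take the better practice count and knock something off for infection damage. But that assumes inoculation can only cost me shoots. In pricked camelina embryos it can more than double them, so I might discard a usable explant or order far too little medium. Trying bacteria on unpricked embryos would not warn me, because the gain seems to need the wound.

What I need most is a group that is both pricked and really inoculated. I will set it beside untreated, pricked-only and inoculated-only groups, with three dishes of 20 embryos each. All will get 150 mg/L Timentin and no hygromycin. At ten weeks I will calculate shoots per starting embryo for each dish and judge the line on the combination.

For now I will pencil in three shoots per embryo, or 1,200, then substitute my own mean. Support for the boost is preliminary, and it could come from media or handling, so I will add pricked, mock-inoculated dishes too. Transgenic yield will need its own estimate.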